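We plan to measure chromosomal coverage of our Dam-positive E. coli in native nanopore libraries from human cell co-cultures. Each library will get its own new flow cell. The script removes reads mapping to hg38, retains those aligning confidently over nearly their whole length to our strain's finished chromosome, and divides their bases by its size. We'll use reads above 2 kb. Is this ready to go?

Carryover between runs is the usual worry, but a new flow cell for each library disposes of that.

Your first step does resemble a risky practice, in which whatever survives a subtraction is counted as the target. Non-human bins contain human repeats that failed to map. Taken whole, they exaggerate bacterial coverage and can assemble into bogus plasmids, which is why projects without a reference benefit from selecting for Dam 6-methyladenine too.

For that error to arise, though, reads must be counted merely for failing to match the host. Yours must also match the finished bacterial chromosome along thousands of bases, which a stray human repeat will not do. Everything in your sum has thus been identified directly, and methylation scoring is unnecessary. Go ahead with the script as written.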